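After a night in 0.5% serum, cultured cells can contain much less of their own growth factor, FGF2. The starvation is meant to quieten background signalling, but it probably also interrupts the self-stimulation being sought. Added FGF2 still activates the receptor, so the false negative looks trustworthy.

Similarly, drugs that stall ribosomes are used to hold their partner proteins in place for detection. Harsh treatment can instead reduce the signal, probably because cells respond by halting new rounds of translation. In both cases, a preparatory step alters the living cell, and a real activity goes missing.

**Exercise**

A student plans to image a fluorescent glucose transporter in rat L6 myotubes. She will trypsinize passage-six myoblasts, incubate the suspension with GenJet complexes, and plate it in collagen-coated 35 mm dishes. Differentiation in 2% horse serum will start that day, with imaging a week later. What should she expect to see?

**Solution**

Her cells undergo a rough procedure immediately before a demanding task. Cells coping with such treatment often do less of their ordinary work, and so appear less capable than they are.

Detachment with concentrated polymer takes the place of starvation or the drug, and fusion is the activity at risk. She may see sparse, faint myotubes and wrongly blame the transporter.

In mouse C2C12 cells, GenJet's suspension method does impair differentiation and gives little expression, probably through stress. For L6 this is only a suspicion, so she should compare it with untransfected cells and with attached transfection, which should give more bright, elongated myotubes if the suspicion holds.

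For the attached dish, grow cells to about 95% confluence. Incubate 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes, then drip it onto cells covered by another 200 µL. After 20 minutes at 37°C, add 2 mL growth medium, and begin differentiation 3.5 hours later.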